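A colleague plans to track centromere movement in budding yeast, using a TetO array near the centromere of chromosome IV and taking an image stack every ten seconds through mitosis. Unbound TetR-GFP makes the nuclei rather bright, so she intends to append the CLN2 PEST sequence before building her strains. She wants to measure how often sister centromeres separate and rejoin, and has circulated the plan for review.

Try stable TetR-GFP from a weak promoter, such as REV1, first. In budding yeast, that degron leaves N-terminally tagged GFP-LacI spots about 15-fold dimmer than weakly expressed stable protein at similar background, so a dark nucleus does not guarantee a usable spot. Whether TetR suffers likewise is unknown. To find out, image both versions with identical arrays, tag positions and settings, using a few transformants each, and compare spots at matched low background. If they are similar, either will serve. Unless that comparison gives you a reason to choose otherwise, build the tracking strains without the degron.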